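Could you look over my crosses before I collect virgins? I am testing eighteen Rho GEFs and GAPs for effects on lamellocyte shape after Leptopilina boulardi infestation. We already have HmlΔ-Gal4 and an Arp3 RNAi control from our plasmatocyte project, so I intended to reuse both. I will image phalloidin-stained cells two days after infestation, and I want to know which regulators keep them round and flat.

HmlΔ-Gal4 is off in lamellocytes, the very cells you intend to score. Replace it with Tep4-Gal4 (Bloomington 76750). People file this under progenitor drivers, yet it works in lamellocytes too, and it is both earlier and stronger than atilla-Gal4.

Your Arp3 control also needs replacing. Arp2/3 or WAVE knockdown leaves lamellocyte shape intact, so use Rac2, Cdc42 or frl RNAi and make sure you see stellate cells before scaling up.

Then set up at least two lines per regulator at 25°C, alongside luciferase RNAi. Bleed infested third instars, avoiding prepupae, onto glass coated with 0.5 mg/ml concanavalin A. Fix after an hour and add anti-Atilla to your phalloidin stain. Compare area, dorsal ruffle counts and circularity (4π × area / perimeter²).

I cannot promise efficient depletion of your regulators, since that has been shown for Frl and WAVE. Use whatever antibodies you have to look for dim lamellocytes beside plasmatocytes that still stain. If a cross yields few lamellocytes, repeat it with a later driver.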